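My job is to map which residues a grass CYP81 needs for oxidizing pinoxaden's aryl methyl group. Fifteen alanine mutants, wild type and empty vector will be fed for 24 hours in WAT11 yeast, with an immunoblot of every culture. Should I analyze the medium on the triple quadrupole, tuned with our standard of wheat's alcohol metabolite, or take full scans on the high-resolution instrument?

The obvious worry is that a poorly expressed mutant will pass for a catalytically dead one, but the blots will show me that.

What bothers me more is fixing the detector on the first product of a long incubation. Where reversible steps lead into an irreversible one, material collects at the far end, and the first product may never build up. Here alcohol and aldehyde can interconvert while the carboxylic acid drains both, whatever yeast's reductases do. Whether the P450 or the host finishes the job is unknown. Either way, the tuned method could show blanks even for wild type, and I'd learn nothing about residues.

So I'll take full scans, because the expected product of pinoxaden in day-long CYP81 cultures is the acid. I'll extract [M+H]+ 347.160 first, then 333.181 and 331.165 for alcohol and aldehyde. The acid peak may be small, so it must exceed the empty-vector signal and fragment appropriately.

Any mutant that gives nothing will be retested as microsomes. Each format can overlook activity that the other finds, and turnover of an easier herbicide wouldn't exclude that. I'll write "inactive toward pinoxaden" only after two negatives.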